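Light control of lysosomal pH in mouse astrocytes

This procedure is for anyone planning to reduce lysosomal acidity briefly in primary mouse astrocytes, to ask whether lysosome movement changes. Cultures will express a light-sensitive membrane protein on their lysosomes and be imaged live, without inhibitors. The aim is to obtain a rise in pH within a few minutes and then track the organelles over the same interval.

1. Start with lysosome-targeted NpHR3.0. This chloride pump raises lysosomal pH in HEK293T cells. ChR2 looks like the obvious way to release protons, but in those cells it lowers pH while V-ATPase is working. Neither direction is established for astrocytes, so steps 3 and 4 are required.
2. Coexpress the mCherry-tagged pump with lysosomal pHluorin. The tag identifies expressing cells, and the reporter gets brighter as acidity falls.
3. Prepare tag-only astrocytes with pHluorin from the same isolation. They reveal changes caused by illumination or imaging alone.
4. Collect a baseline, then give both groups identical 594 nm stimulation for three minutes, imaging at 488 nm. Progressive brightening beyond the control response confirms that pH rises in your cultures.
5. Describe any movement change as an effect of NpHR3.0 activation. The pump also alters lysosomal voltage and calcium, so pH may not be the sole cause.
6. Proceed to tracking with cultures that pass step 4, keeping the same light settings and three-minute window.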